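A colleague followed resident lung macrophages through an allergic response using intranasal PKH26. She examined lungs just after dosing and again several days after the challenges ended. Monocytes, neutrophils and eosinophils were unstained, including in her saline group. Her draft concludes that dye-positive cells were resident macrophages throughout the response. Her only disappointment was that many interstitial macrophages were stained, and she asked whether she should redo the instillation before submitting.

Her spare mice would be better spent in the challenge week. Dendritic cells can pick up PKH26 briefly at that stage and be miscounted as resident macrophages, even though monocytes and granulocytes remain negative. Every control she ran could miss this.

She should harvest three or four labeled, allergen-exposed mice and matching saline controls a day after the first challenge, then ideally repeat this around the last. The timing of uptake is poorly established, so one clean day settles little. An allergen-exposed mouse without dye supplies the threshold.

Before displaying PKH26, she should distinguish dendritic cells from macrophages using CD64 and MerTK. For each population, she should record the positive count and divide it by the gate total. If dendritic cells rise above controls, her conclusion must survive their stricter exclusion and cannot rest on dye alone.

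The interstitial staining does not mean that instillation failed. She should measure it as that compartment's baseline, using Siglec-F to see whether stray alveolar cells contribute.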